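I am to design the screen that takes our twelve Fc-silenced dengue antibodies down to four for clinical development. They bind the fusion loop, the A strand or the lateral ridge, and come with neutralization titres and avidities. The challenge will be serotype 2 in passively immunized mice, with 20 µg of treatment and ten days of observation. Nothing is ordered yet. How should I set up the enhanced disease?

Whatever I transfer will reach the virus before the treatment does, so I am really arranging a contest. Losing a contest says something about both sides, and an unrepresentative opponent can make a perfectly adequate entrant look weak.

My entrants probably work partly by outcompeting the enhancing antibodies. Mouse immune serum would be easy to get, but mice and people make different repertoires. That alone doesn't tell me the direction of the error. What is known, on limited evidence, is that antibodies can fail against mouse serum and still protect against human serum. I would risk throwing away useful candidates, and a fusion-loop monoclonal carries the same risk.

So human serum will decide the cuts. I'll request three convalescent donors with primary infections other than serotype 2, and find each serum's peak enhancing dilution on K562 cells. At that dilution I'll add candidates in twofold steps from 2,000 ng/mL, read infection at 48 hours, and divide by the serum-only value. Below about 0.5 at 1,000 ng/mL is encouraging. With three epitope classes, that should guide me better than the titres or avidities, though it can't eliminate anything alone.

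After piloting each serum's dose, I'll test all twelve in mice alongside nonbinding, protective and nonimmune-serum controls, and choose the four on survival across donors.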